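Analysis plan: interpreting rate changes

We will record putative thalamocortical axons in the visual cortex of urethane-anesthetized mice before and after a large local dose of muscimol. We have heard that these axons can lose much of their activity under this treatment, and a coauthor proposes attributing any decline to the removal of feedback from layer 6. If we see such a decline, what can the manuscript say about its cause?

The manuscript will describe the decline and state that its cause is unsettled. Lost corticothalamic feedback, activation of presynaptic GABA-A receptors and muscimol reaching the thalamus are all possible explanations. Rates before and after injection cannot distinguish them.

We expect axons to lose around 80% of their firing on average while cortical neurons become nearly silent. Because findings differ between laboratories, we will estimate the loss in our own animals, against baseline and a vehicle control.

Inclusion will not require a stable rate, which would exclude real axons. A putative axon must have a slow second waveform peak, lasting over 1 ms across more than 10 Neuropixels 1.0 channels, and must keep firing beside nearly silent neighbors.

While the cortex remains suppressed, we will inject 100 nL of 100 µM tetrodotoxin into the dorsal lateral geniculate. Near-total loss of the residual spikes will support thalamic origin, without explaining the earlier decline. We will report that decline in the Results and present the three mechanisms as possibilities in the Discussion.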